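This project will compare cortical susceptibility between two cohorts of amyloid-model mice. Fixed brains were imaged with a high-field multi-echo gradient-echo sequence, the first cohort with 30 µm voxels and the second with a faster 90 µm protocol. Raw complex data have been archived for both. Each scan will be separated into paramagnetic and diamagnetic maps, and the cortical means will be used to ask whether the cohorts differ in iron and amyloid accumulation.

Cohorts will be compared only at 90 µm. In this tissue, larger voxels increase the paramagnetic mean from DECOMPOSE-QSM and decrease the diamagnetic magnitude, instead of reducing both through cancellation. An unmatched comparison could therefore mimic extra iron. We will retain the central third of each 30 µm k-space axis, preserving the field of view, and repeat unwrapping, background removal, per-echo inversion and decomposition with physically identical kernel sizes. Finished maps will not be downsampled, since that skips the reconstruction bias. Each component's within-brain shift will be reported beside the cohort difference.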